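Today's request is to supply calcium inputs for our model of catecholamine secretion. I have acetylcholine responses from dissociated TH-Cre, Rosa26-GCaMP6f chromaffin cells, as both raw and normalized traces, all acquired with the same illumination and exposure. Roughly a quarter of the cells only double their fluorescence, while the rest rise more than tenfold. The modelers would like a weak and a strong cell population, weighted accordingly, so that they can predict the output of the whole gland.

Plot peak F/F0 against background-subtracted baseline before building either population. I need to know whether the weak cells simply contain little indicator, since this driver can label unevenly even with Rosa26. With resting indicator signal G and autofluorescence A, a real fold change R becomes 1 + (R − 1) × G/(G + A). If the indicator provides a twelfth of the baseline, thirteenfold looks like twofold, and I would be inventing poorly secreting cells.

Next I will compare rise times, half-widths, noise and bleaching. Faint, noisy, fading cells with ordinary timing point to expression. Bright cells would point to resting calcium, and equal baselines or different timing would merit physiological tests.

This explanation is only plausible so far, so I will request GFP and tyrosine hydroxylase staining and a reporter-negative measurement of A.

If expression fits, the modelers get one input based on bright cells, with the dim group's counts, amplitudes and kinetics listed separately and never averaged in. More evenly labeled Sox10-Cre cultures could show whether that input is representative.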